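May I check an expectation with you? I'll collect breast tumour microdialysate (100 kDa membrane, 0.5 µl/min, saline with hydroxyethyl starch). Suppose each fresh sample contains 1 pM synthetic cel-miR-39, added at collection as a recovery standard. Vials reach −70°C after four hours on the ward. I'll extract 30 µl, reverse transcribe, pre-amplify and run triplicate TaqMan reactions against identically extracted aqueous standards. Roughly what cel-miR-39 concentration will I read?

I start with the amount: 30 µl at 1 pM holds about 18 million copies, which is ample for pre-amplified TaqMan. Identically extracted standards should cancel most extraction loss, so I would expect about 1 pM if the spike reached extraction intact.

What worries me is the four hours before freezing. Synthetic cel-miR-39 is ordinarily naked, unmodified RNA, without the Argonaute or vesicle protection that makes endogenous extracellular microRNAs stable. Could the dialysate be free of nucleases? I doubt it, because RNase A family enzymes are abundant in extracellular fluid and, at roughly 14 to 20 kDa, can cross a 100 kDa membrane. They need no metal cofactor, and neither saline nor hydroxyethyl starch should stop them. The aqueous standards never encounter these enzymes, so they cannot correct for that loss.

How much activity would it take? Naked RNA is lost in plasma within seconds to minutes, and a single cut can prevent detection of such a short target. Even if dialysate were much less active, giving an illustrative half-life of 30 minutes, four hours would leave about 0.4%. Keeping most of the spike would require a half-life longer than four hours, which seems unlikely. Freezing and thawing should matter little by comparison, apart from giving the enzymes more time once the sample melts.

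I therefore expect a reading far below 1 pM, as a rough estimate under 0.01 pM and possibly undetectable. That would reflect destruction of the spike, and using it to correct endogenous microRNAs could greatly inflate their values. To measure extraction recovery, I would add cel-miR-39 after mixing the sample with guanidinium lysis buffer. To cover the ward period too, I would collect directly into denaturant. Splitting one dialysate and spiking it either before the four-hour wait or after lysis would show the actual loss.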